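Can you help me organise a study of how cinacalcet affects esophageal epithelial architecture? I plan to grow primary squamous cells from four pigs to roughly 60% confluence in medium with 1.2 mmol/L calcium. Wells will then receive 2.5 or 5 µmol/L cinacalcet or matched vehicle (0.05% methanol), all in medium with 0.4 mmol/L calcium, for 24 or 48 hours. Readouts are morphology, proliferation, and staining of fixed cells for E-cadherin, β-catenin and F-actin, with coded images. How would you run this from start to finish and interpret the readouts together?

Cadherin adhesion and squamous growth both depend on calcium, so the drop from 1.2 to 0.4 mmol/L deserves a moment's thought. However, vehicle wells undergo the same drop, so its effects will not be credited to cinacalcet in time-matched comparisons. Also, 0.4 mmol/L is well above the roughly 0.1 mmol/L or less used to keep squamous cells from forming junctions, and it leaves the receptor room to respond to a drug that increases its calcium sensitivity. Your design works as planned.

Seed each pig's cells at equal density into all six treatment and time combinations, with about three wells each and parallel coverslips. At 60% confluence, photograph them and switch all media together, keeping methanol at 0.05% throughout. At 24 and 48 hours, take phase-contrast images, count cells and measure proliferation with a short EdU pulse. Fix coverslips in 4% paraformaldehyde, permeabilise, and stain for E-cadherin, β-catenin, F-actin and nuclei. Image coded, preselected fields at fixed settings, measuring cell area, gaps, border-to-cytoplasm ratios and cortical actin. Average within each pig and make paired comparisons with n = 4.

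Read each dose against its own time-matched vehicle. Loss of border E-cadherin and β-catenin with disrupted cortical actin and cell separation indicates junction loosening, while sharper borders and compact sheets indicate strengthening. Fewer cells with a lower EdU fraction indicate slower proliferation. Changes that agree across pigs and grow with dose or time are your strongest evidence that cinacalcet remodels the epithelium.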